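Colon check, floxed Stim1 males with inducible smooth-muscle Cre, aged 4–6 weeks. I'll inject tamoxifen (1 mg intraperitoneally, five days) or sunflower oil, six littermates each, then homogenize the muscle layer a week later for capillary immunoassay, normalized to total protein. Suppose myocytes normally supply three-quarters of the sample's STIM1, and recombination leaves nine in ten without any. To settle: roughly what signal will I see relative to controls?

I'll start with where the signal comes from. Other cells, including enteric neurons, glia and interstitial cells, supply 25% and should keep it. Myocytes supply 75%, and a tenth of them retain their protein, adding 7.5%. That totals 32.5%, provided nothing else changes STIM1 per unit of protein.

Tamoxifen is my first concern, because only one group gets it, and it acts on oestrogen receptors as well as sending Cre into the nucleus. Could either action shift STIM1 independently of deletion? Possibly, but only the cells still expressing it can contribute. Even a 20% shift in all of them would give 26–39%, and erasing the apparent knockout would take a tripling. I see no reason to expect that a week after a short course. Tamoxifen-treated, Cre-negative littermates would test the drug effect if I needed to separate it.

Then I think about the oil, which lands against the outer surface of the very layer being sampled. It can recruit macrophages to the serosa, adding STIM1 that myocyte Cre cannot remove. Both groups receive it, but added signal would still compress the difference. An extra contribution equal to a tenth of normal STIM1 would move the ratio to about 39%, which is a modest change, and I'd expect less from cleanly dissected tissue.

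Finally, peeling and homogenizing determine what enters the capillary. Leftover mucosa would add undeleted STIM1, but your three-quarters figure already describes the sample as prepared. Total-protein normalization should hold as long as loading is in the linear range, since substantial muscle remodelling is unlikely this soon. Lingering protein is also covered by your assumption that nine in ten myocytes have none.

I'd expect about one-third of the control signal, nominally 32.5%, or a drop of roughly two-thirds. Most of that remaining signal comes from non-muscle cells and is consistent with efficient deletion.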